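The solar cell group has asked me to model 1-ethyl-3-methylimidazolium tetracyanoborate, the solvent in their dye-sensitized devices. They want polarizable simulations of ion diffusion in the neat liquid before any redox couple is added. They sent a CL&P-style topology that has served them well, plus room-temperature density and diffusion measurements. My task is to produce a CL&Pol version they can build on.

Good behaviour without polarization does not tell me these charges will survive it. In phosphonium salts, CHELPG tetracyanoborate tends to aggregate when Drudes are added, and both ions become around four to seven times less mobile. Atomic dipole moment corrected Hirshfeld (ADCH) charges avoid that. I cannot assume the same for imidazolium, so I will build two versions differing only in anion charges, one from each scheme.

For ADCH, I will analyse the optimized anion's wavefunction in Multiwfn, average the corrected charges by symmetry, and require q_B + 4q_C + 4q_N = −1. They go in unscaled before the Drudes, so every core–Drude pair retains its atom's total.

Both versions get Lennard-Jones well-depth scaling on cation–anion pairs alone. I must inspect the coefficients, since scaling everything can lower density and speed diffusion by an order of magnitude.

Then I will overlay their anion–anion radial distribution functions on the nonpolarizable one, looking for growing close contacts. I will hand over a version only if it avoids those and matches both measured density and diffusion.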